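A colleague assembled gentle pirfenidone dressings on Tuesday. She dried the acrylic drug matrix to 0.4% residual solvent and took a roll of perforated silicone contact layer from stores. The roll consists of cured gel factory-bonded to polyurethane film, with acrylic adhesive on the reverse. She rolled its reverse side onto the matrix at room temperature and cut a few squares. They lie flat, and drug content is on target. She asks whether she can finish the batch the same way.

Her lamination is appropriate, and she can carry on with the usual batch checks.

Trouble arises when bare, already cured silicone gel is pressed against an acrylic matrix. That join can be weak enough for the gel to remain on the skin at removal. The remedy in that case is to apply liquid silicone to a well-dried matrix, at about 15–20 mg/cm², and heat-cure it in place.

Here the gel is already anchored to a film, and the side she joined to the matrix carries acrylic adhesive. Her roller therefore makes a bond between two acrylic adhesives, which is a routine use of lamination. Nothing depends on cured gel gripping the matrix, and no silicone remains to be cured. Liquid coating and another oven cycle would add work without fixing anything.

She should complete the batch as follows.

1. Confirm that the remaining sheets are uniform and meet the residual solvent specification.
2. Lay each cooled sheet on a flat, clean support and expose the drug layer.
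3. Uncover the acrylic side of the contact material, leaving the protective liner on the gel.
4. Roll it down from one edge with the same steady pressure as before, avoiding stretching and trapped air.
5. Allow any bonding time that the supplier recommends, then cut the dressings and inspect their edges for lifting.
6. Apply several to a test surface and remove them, confirming that each comes away whole.
7. Measure content and release on the finished dressings. Release needs to be established with the contact layer attached, because its film and perforations are part of the drug's path.
8. Pouch the accepted dressings and record the material lots and roller settings.

If those checks meet specification, the batch is ready for laboratory use. As with any such dressing, use on patients' wounds would require validated sterilization and safety testing.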